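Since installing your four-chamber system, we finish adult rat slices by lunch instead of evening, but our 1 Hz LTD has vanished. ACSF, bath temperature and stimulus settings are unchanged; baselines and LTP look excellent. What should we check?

My best bet is that your slices are now being tested too soon after cutting. When you recorded one at a time, most waited several hours, whereas now they all get the train in the morning. In adult rat slices, 1 Hz LTD can be absent for the first three hours or so and take five or more to develop fully, so baselines and LTP can look excellent while LTD fails.

To test this, split one rat's slices between your new morning schedule and a second run with the train starting five to seven hours after dissection, using the same chambers and holding conditions. Repeat in two or three animals. Your old records may also show that the best LTD came in the afternoon. The timing may differ in your conditions, so plot LTD against time since dissection. If waiting restores it, set a fixed window where the curve has flattened, balance times across groups, and use the mornings for LTP or cut earlier.

If the late slices also fail, check conditions at the slice. The same heater setting can give a different temperature in a new chamber, and splitting one supply four ways changes flow and oxygenation. Measure temperature and flow in each chamber with all four running, and match your old values. Typical submerged conditions are 30 to 32 °C and 2 to 3 mL per minute per chamber.

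Next, verify the train on each channel with an oscilloscope or the recorded artifacts. You should see 900 pulses over 15 minutes, and software that stimulates chambers in turn can alter that timing. New electrodes can also recruit different numbers of fibers at the same current, so set intensity from each slice's input-output curve, at about half the maximal slope.

If all that checks out, run slices from a two to three-week-old rat as a positive control, or compare sister slices on the old rig if you still have it. Good juvenile LTD would show that the system works, and I'd then try 900 pulse pairs at 1 Hz, 50 ms apart, in the adults, confirming NMDA receptor dependence with 50 µM D-AP5.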